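Antibody staining of plant sections is meant to show where particular cell-wall sugars lie. Some antibodies, however, label poorly in the high-salt buffer that works well for others, probably because salt weakens their attachment. The sugar then appears to be missing. Any concentrated ingredient of a routine solution can disturb a delicate contact in this way, and leave the specimen looking deficient. We ask our spectroscopy users to keep that in mind for requests like this one.

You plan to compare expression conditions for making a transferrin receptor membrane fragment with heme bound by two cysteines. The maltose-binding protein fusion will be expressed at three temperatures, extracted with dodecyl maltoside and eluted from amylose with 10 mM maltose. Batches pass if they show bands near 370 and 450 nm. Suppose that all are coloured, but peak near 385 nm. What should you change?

Your missing band corresponds to the faint stain, and your detergent to the salt, since every batch meets it between the culture and the measurement. Detergent can cost heme a cysteine ligand while leaving it on the protein. This fragment shows two-cysteine coordination in Triton X-100 and a mutant-like spectrum in dodecyl maltoside, possibly because subunits that each supply a ligand come apart. The evidence is limited, but you could be rejecting good cultures.

Unlike the microscopist's salt, detergent cannot be cut back freely, because the protein must remain dissolved. We recommend a substitution before any further expression trials. Divide one membrane batch between 1% freshly prepared Triton and 2% dodecyl maltoside for an hour at 4°C. Run the columns in 0.1% and 0.2%, respectively, and bring both elution buffers as blanks. If the two bands appear only in Triton, repeat your temperature comparison in Triton and write the detergent into your pass criterion.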